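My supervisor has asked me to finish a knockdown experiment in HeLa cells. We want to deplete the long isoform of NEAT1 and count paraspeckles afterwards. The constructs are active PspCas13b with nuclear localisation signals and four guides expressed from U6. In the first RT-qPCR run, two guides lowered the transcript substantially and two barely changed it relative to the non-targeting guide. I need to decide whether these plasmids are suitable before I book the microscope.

What catches my eye is that NEAT1 lives in the nucleus, and our Cas13b is tagged to go there too. U6 guides mostly stay in that compartment. I would worry about this if I were trying to block translation or shield a miRNA site in the cytoplasm, where a shortage of guide can weaken or abolish the effect. Then I would use a U1 cassette to get capped, exported guides. Here, nuclear retention puts the guide just where I need it, so I am keeping these plasmids.

The two weak guides probably reflect ordinary differences between spacers, such as how accessible their sites are. I will take the two effective ones forward separately and confirm knockdown in three independent transfections, using primers specific to the long isoform, stable reference genes and the non-targeting U6 control. Then I will count paraspeckles in transfected cells by staining a marker such as NONO, with the sample labels hidden. Agreement between the two guides will make an off-target explanation less likely. I can book the microscope.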